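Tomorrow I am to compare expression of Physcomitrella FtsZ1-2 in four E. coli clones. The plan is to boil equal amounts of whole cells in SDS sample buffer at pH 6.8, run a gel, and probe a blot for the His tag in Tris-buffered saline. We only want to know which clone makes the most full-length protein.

Neutral pH and salt give me a moment's pause, because purified recombinant FtsZ1-2 aggregates at acidic or neutral pH and at higher salt. That matters when it must stay folded and dissolved for assembly, which calls for alkaline, low-salt glycine buffer.

These cells, though, go straight into hot SDS. The protein will be unfolded and coated in detergent, then immobilized on a membrane before it meets the saline. Native solubility never enters the measurement. I'll use our ordinary buffers, load equal cell equivalents, and choose the clone with the strongest full-length band.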